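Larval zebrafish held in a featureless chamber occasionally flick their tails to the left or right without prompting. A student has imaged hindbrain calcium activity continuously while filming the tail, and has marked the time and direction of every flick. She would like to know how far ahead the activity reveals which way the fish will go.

Suppose activity wanders between left-permitting and right-permitting states, and a flick occurs only when a rare, independent gate opens. At each flick, state and direction agree perfectly. At a time t earlier, agreement above chance fades roughly as exp(−t/τ), where τ is the relaxation time. Flick-aligned accuracy therefore rises over a few τ and beats shuffled labels. Yet from an arbitrary moment, the state is usually forgotten before the gate opens.

It follows that forecasting must be tested from arbitrary moments. Take regularly spaced, past-only windows throughout the waits. Label them by next direction, and as left, right or nothing within several horizons. Keeping natural frequencies, measure held-out log loss against a model without imaging, separately for direction and timing. Claim only horizons that improve.

The same reasoning supplies the null. Fit a state transition matrix at step Δt, whose second-largest eigenvalue magnitude gives τ = −Δt/ln|λ|. Simulate it with a random gate matching the flick rate, and see whether aligned decoding reproduces the rise. This argument comes from idealized models, so verify forecasts on fresh recordings.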